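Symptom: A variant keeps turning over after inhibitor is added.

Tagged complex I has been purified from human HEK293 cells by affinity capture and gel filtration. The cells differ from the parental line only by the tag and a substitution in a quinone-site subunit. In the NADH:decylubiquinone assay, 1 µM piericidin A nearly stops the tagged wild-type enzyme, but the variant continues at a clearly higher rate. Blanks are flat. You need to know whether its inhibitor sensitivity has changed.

The usual response is to titrate the inhibitor using NADH, an approach whose weakness is that it also counts any alternative NADH dehydrogenase (NDH2) in the sample. In preparations from Yarrowia and other organisms with NDH2, carryover can imitate resistance, so deamino-NADH is needed. Human cells have no NDH2, and none was introduced here. Continue with NADH.

1. Assay both enzymes at 0.5 µg/mL in your normal lipid-containing buffer with 200 µM decylubiquinone.
2. Add a piericidin series extending well below and above 1 µM, keeping solvent and preincubation time constant.
3. Start with 200 µM NADH and fit the linear decrease in A340 minus A380.
4. Obtain µmol/min/mg by dividing |ΔA/min| by (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).
5. Compare the inhibition curves, using fully inhibited wild type as background. Do not subtract the variant's own rate at 1 µM, since that is the activity under investigation.

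A reproducible shift toward higher inhibitor concentrations supports real resistance.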